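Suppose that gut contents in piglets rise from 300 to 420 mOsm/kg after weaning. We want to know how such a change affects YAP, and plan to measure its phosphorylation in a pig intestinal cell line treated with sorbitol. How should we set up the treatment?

Scaling down from a customary 0.4 M treatment assumes that the response keeps its sign. However, that dose raises YAP phosphorylation in HEK293T cells, while 0.1 M, approximating mouse colon regeneration, lowers it via OXSR1 in HeLa cells.

The blot reflects the osmotic step imposed, and each sorbitol molecule contributes one particle. Therefore, added mM ≈ change in mOsm/kg = 420 − 300 = 120.

Labs get differing results, and pig cells may behave differently, so check phosphorylated over total YAP and CTGF expression against untreated wells at equal density and serum. Start with 120 mM for 20 minutes.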